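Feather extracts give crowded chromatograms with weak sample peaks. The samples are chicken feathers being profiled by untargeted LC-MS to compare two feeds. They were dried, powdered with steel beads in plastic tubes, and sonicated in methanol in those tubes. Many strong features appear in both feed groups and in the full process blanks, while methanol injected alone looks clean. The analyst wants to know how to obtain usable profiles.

Most people first filter out the blank features or order tougher tubes. Filtering cannot repair ion suppression, however, and reinforced tubes also release contaminants. The likely source is plastic that was scratched by the beads and then soaked in methanol.

Repeat the preparation from fresh feather material.

1. Mill the dried material without solvent.
2. Pour the dry powder into a clean, preweighed tube, holding back the beads. Abandon any residue, since scraping or washing it across brings contaminants too.
3. Reweigh, and only then add methanol.
4. Report each feature as intensity divided by the net powder mass in the new tube, which compensates for the residue.
5. Remove features below three times their level in milled, mock-transferred blanks.

This remedy has limited support and is a plausible extension from hair to feathers. Confirm it by checking whether mock transfer lowers feature counts and total signal relative to blanks extracted in milled tubes. Also examine the feather extracts for polymer series, because loaded tubes may wear differently and fragments can follow the powder.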